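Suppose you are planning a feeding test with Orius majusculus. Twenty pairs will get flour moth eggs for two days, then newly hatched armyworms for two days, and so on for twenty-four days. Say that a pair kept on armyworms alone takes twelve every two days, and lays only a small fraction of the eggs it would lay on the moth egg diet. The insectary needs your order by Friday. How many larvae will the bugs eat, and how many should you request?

A well-fed bug can sit out a short spell of bad food. Your figure of twelve comes from chronically undernourished animals. A pair fresh from two days of moth eggs seems to draw on reserves, and takes only about a third as many larvae, even with nothing else in the dish.

So begin by comparing fecundity on each food alone. Here the gap is wide, and you should expect strong suppression.

Next, multiply the prey-only baseline, B, by a ratio, r. Start with 0.3 for two-day alternation, or 0.1 if you serve both foods together. Twelve times 0.3 is 3.6 larvae per period. Twenty pairs over six armyworm periods will eat about 430, where the obvious calculation says 1,440.

Your order, however, must cover what you offer, and you must offer a surplus. Keep that number equal across treatments. At eighteen per dish, enough for the hungry armyworm-only pairs, the alternating group needs 2,160 larvae, with controls on top.

Third, multiply r by f, the fraction of time larvae are available. That is 0.3 times 0.5, or 15% of exclusive intake, although the calendar suggests 50%. The dose of anything in those larvae probably falls similarly, provided they are eaten equally completely.

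Fourth, include each food alone, no prey, and eggs alternating with no prey. If that last group matches your egg-and-armyworm group, the larvae contribute little nutrition. Start half the alternating pairs on each food.

Fifth, pilot several cycles, because these ratios have a slender basis. Count survivors at every change, record bug deaths, and correct for losses in predator-free dishes. Expect less suppression with longer gaps, similar foods, preferred prey or smaller reserves.

And if treated larvae later do less harm under alternation, check consumption before claiming tolerance. Harm remains possible, and exclusive feeding stays your worst case.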